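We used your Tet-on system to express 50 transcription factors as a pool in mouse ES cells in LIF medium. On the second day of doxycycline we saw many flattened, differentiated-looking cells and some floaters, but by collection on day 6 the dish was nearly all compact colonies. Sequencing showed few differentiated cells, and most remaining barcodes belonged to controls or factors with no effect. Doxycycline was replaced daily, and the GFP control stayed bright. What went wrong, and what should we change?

Most likely the induction worked and you collected too late. Potent factors can reshape the transcriptome within 12 to 24 hours, even in LIF. The cells that looked differentiated on day 2 then died, detached or were overgrown by ES cells, which divide about every 12 to 14 hours in LIF. Your bright GFP control argues against a doxycycline problem.

The causes, likeliest first, are these:

1. Responders were outgrown or lost during feeding and passaging. Collect at about 24 hours, plate sparsely enough to avoid splitting, and dissociate fully, since flat cells can cling to the dish.
2. Some factors were toxic at full expression. Compare about 100 ng/ml doxycycline with your usual dose.
3. Cells that silenced their factor took over. Use early-passage cells and maintain selection until induction.

To distinguish these, count barcodes in genomic DNA from days 0, 1, 2, 4 and 6, including floaters and an uninduced culture. Barcodes that fall only with doxycycline confirm selective loss, and early enrichment in floaters suggests death or detachment. Barcodes that persist without transgene RNA suggest silencing.

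For the next run, sequence mainly on day 1, adding day 3 for slower factors, and aim for at least 100 cells per factor per time point. Keep early hits even if they disappear later. Timing can vary between lines, so first check markers, cell counts and death for a few strong and weak factors at 12, 24, 48 and 72 hours, and take the earliest clear response.

Day 1 shows only the start of a lineage program. If you need later fates, grow the depleted factors in separate wells, in medium that supports the expected lineage, and pool at collection. Those missing barcodes are probably your best candidate list.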